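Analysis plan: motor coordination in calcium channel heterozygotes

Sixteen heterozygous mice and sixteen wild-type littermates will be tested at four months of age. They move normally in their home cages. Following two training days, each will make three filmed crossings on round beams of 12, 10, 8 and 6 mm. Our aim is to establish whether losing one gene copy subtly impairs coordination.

A blinded observer will first assign every trial to walking, crawling or failure under preset definitions, because crawling could preserve speed despite impairment. The primary outcome will be walks divided by attempts, including failures. At each diameter, we will compare the numbers of mice walking at least two trials using Fisher's exact test, with a threshold of 0.0125. Times and slips will be reported by style at all diameters, since an effect could be confined to intermediate beams or the smallest. Because other laboratories' findings conflict, we will check whether crawls take longer than walks on matching beams.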